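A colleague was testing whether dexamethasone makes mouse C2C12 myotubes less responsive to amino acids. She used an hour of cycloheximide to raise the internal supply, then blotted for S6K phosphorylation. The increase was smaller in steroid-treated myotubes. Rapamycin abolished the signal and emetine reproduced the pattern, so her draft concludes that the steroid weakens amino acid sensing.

The conclusion needs a different experiment. Both cycloheximide and emetine halt the renewal of unstable proteins, among them NPRL2, which restrains mTORC1 as part of GATOR1. Her groups could differ in how quickly that restraint disappears. Agreement between the drugs cannot exclude this, and rapamycin would erase the signal under either explanation.

She should starve both groups of amino acids for 50 minutes, using dialyzed serum if any, then refeed a warm, pH-neutral mixture with glutamine at the usual medium concentrations. Serum and glucose must stay the same. After 10 minutes, she should measure phospho-T389 over total S6K against each group's mock-refed control. A smaller response there would support her claim.

NPRL2's half-life of roughly 15 minutes applies to overexpressed, tagged protein in human cells and may not carry over to mouse muscle. She can check by blotting both groups at 0, 5, 10, 15 and 30 minutes of drug or vehicle, with an antibody verified on NPRL2-depleted cells. Meanwhile, her figure should be labeled as a response to translation inhibition.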